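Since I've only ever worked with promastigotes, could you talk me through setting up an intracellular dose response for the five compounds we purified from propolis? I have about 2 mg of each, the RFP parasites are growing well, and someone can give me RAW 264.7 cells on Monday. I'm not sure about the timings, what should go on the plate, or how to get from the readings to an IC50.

I'd run a 96-well assay with 48 hours of treatment and a matching cytotoxicity plate. Assuming these are Leishmania, start a culture now so you have stationary phase promastigotes, and give the RAW cells a passage or two to recover. Dissolve each compound in DMSO at 20 mM (10 mg/mL if the mass is unknown) and freeze aliquots. Your 2 mg is plenty.

Seed 10,000 cells per well in black, clear-bottom plates and let them attach for four hours. Add ten parasites per cell and leave overnight in 5% CO2 at 37°C, or 34°C for cutaneous species. Wash gently three times with warm medium, then add eight twofold dilutions from 50 µM (or 25 µg/mL) in triplicate, keeping DMSO at 0.25% throughout. After 48 hours, replace with phenol red free medium and read at your RFP's wavelengths.

Each plate needs infected vehicle wells, uninfected cells, medium blanks and an amphotericin B series from 2 µM. Include each dilution on uninfected cells too, since propolis compounds can be coloured or fluorescent. Fill the edge wells with PBS. Run resazurin on the separate, uninfected cytotoxicity plate, because losing macrophages also lowers RFP.

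Propolis often contains flavonol aglycones such as galangin. At tens of micromolar in macrophages, these can mimic surviving parasites even in the red channel, probably through their own fluorescence, and washing or blank subtraction may not fix it. For these or unidentified compounds, infect and treat chamber slides alongside, stain with Giemsa, and take the IC50 from amastigotes per macrophage, counting at least 200 cells per well. Your filters may be less affected, but distrust RFP wherever uninfected background or infected signal rises with dose.

For unaffected doses, subtract the matching uninfected background. Express readings or counts as a percentage of infected vehicle, and fit a four-parameter logistic curve against log concentration in Prism or R. Report the IC50 from three independent experiments, or "greater than the top dose" if inhibition never reaches half and interference is excluded. Dividing the macrophage CC50 by the IC50 gives selectivity, with ten or more being encouraging.

Before using your compounds, pilot 5, 10 and 20 parasites per cell with and without amphotericin. Aim for signal at least three times background, and confirm by Giemsa that the parasites are intracellular. If the signal is weak, count amastigotes per 100 macrophages instead. If the RAW cells overgrow, seed fewer or switch to PMA-differentiated THP-1 cells, which don't divide.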